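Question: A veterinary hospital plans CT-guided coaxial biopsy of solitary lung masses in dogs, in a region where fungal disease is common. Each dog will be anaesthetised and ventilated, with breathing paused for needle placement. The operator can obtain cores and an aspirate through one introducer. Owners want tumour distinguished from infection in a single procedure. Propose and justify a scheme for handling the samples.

Model answer: Respiratory movement is the usual concern, but breathing is paused for placement.

The real decision is whether to put the same question to two unequal samples. Choosing only the more sensitive one is harmless if it detects everything the other does. Otherwise, cases are lost. If cores alone are examined for tumour and all the fluid is cultured, a dog whose malignant cells appear only in the fluid will be missed, and might be given months of antifungals.

In people, an aspirate cell block performs worse than cores yet reveals different cancers, approximately halving the misses when added. The evidence is retrospective and the cause unknown, so a gain in dogs is plausible but needs testing.

Take two or three cores into 10% formalin, requesting fungal stains. If the dog is stable, aspirate through the introducer before withdrawal. Reserve a sterile, unfixed portion for microbiology, and fix the rest in formalin for a paraffin cell block. Accept malignancy from either source. Record each result separately against surgery or follow-up, and calculate the share of confirmed cancers that only the block detected.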